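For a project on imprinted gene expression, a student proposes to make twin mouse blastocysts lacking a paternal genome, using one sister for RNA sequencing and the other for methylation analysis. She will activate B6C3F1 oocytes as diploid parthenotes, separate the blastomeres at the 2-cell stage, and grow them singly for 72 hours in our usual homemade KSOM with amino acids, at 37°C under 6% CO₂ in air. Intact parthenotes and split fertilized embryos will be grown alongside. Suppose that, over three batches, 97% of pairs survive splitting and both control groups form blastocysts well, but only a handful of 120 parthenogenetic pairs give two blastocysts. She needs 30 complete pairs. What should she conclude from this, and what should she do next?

The tempting reading is that half an embryo cannot reach the blastocyst stage without a paternal genome. Before that is accepted, other routes to the same result need testing. Rough handling is unlikely, since 97% of pairs survive and split fertilized embryos develop. Poor activation is unlikely because intact parthenotes do well, and three batches argue against one bad day. Requiring both sisters to succeed magnifies any loss, but five complete pairs in 120 would still imply only about 20% success per half if their fates were independent.

The culture conditions are harder to clear. Each control carries only one handicap, whereas the failing embryos carry both. A mildly inadequate environment could support intact parthenotes and fertilized halves while pushing parthenogenetic halves past their limit. That would produce exactly this pattern, and because every group shared one medium and one gas mixture, the design cannot distinguish an intrinsic limit from a conditional one. There are concrete candidates, since atmospheric oxygen is known to stress mouse embryos, and homemade medium can vary in ways that robust embryos never reveal.

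Simply scaling up would take roughly 700 pairs. It would also select rare survivors whose expression and methylation might be unrepresentative, which matters because imprinting is known to be sensitive to culture. A small attempt at rescue is the better investment.

She should therefore conclude only that parthenogenetic halves develop poorly under these conditions. Next, she should randomize pairs from the same activations between the homemade KSOM and a fresh commercial embryo-tested medium, each at atmospheric and 5% oxygen, with about 25 pairs per combination and complete pairs as the outcome. A clear rescue would rule out an absolute need for the paternal genome at this stage, while failure everywhere would make an intrinsic limit more plausible without proving it. Improvement seems more likely than not, although its size is uncertain. If one condition gives even a third complete pairs, about 90 pairs grown that way should supply her 30.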